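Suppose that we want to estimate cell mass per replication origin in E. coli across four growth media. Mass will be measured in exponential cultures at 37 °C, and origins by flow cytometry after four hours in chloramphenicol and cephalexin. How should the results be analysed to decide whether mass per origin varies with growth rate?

The calculation treats a held sample as though it were fresh. Yet incompletely stabilised material keeps converting to later forms. Respiratory syncytial virus antigen, for example, loses its fusion protein's original shape during refrigeration.

Here, unfired origins may become fired ones, lowering the apparent mass per origin. If this varies with medium, a regression could find a false trend.

Chloramphenicol blocks translation promptly, but initiation can go on longer than in rifampicin, raising counts by roughly a quarter despite clean peaks. Such counts are upper bounds. Evidence from different laboratories is mixed, and no single correction can be assumed, so compare both drugs on a split culture in each medium. For the analysis, use rifampicin (300 µg/ml) plus cephalexin (36 µg/ml), incubated until the histogram is stable. Divide mean mass by that mean chromosome number, and regress the result on growth rate.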